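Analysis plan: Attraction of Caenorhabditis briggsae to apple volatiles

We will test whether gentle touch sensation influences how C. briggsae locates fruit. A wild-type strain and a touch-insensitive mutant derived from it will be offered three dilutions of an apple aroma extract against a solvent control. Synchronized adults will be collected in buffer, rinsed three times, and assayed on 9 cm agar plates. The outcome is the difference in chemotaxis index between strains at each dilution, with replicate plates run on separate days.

One of these strains is touch-insensitive and will be plated directly after rinsing. In C. elegans, that treatment makes mec-4 mutants clump for about 15 minutes. If our mutant does likewise, immediate odor presentation would let wild type navigate a fresh gradient while the mutant waits and the volatiles spread. Its attraction would probably be understated. Neither excluding worms at the origin nor simply running longer would equalize exposure.

We will first watch both strains after washing and time their dispersal. If both separate promptly, no wait is needed. Otherwise, all plates will follow this schedule.

1. We will place rinsed worms at the center of an unseeded plate with no extract or azide, and remove excess buffer.
2. We will wait 15 minutes, or longer for both strains if the pilot requires it, and confirm that the clumps have broken up.
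3. We will apply 1 µL of diluted extract and 1 µL of solvent on opposite sides.
4. After 5 more minutes, each spot will receive 1 µL of 1 M sodium azide. Azide present from the beginning could catch worms before they had any odor to follow.
5. Plates will remain at 18–22°C, since warmth can alter the results, for an identical period of more than 2 hours.
6. We will count paralyzed worms in one stereomicroscope field centered on each spot, at fixed magnification.

The index will be (odor − control) / (odor + control). Counting animals that reached neither spot would drag a slower strain toward zero. We will report the fraction trapped to flag indices based on few worms, and verify that solvent-only plates score near zero. Tests will be two-sided, because a sluggish mutant may still be more strongly attracted.

Should clumps persist, we will pick about 20 unwashed worms onto an empty plate to shed food, then onto a 6 cm assay plate, as a noisy cross-check.

The timings derive from experience with one C. elegans allele. The bias has not been measured, and the azide delay may not be optimal.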